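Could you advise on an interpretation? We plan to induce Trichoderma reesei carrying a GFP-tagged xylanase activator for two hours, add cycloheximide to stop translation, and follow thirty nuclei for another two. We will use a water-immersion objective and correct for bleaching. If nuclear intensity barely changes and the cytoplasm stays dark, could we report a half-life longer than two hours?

Your clock runs on the disappearance of a label, while your claim concerns the disappearance of its carrier. Those can be separate events, and a label that lingers alone suggests something that isn't there. Cell sorting has a similar trap: natural killer cells take up a T cell surface marker during contact, and are then mistaken for T cells.

In your experiment, GFP could give a depleted nucleus the look of a full one. Stopping translation prevents replacement, but does nothing to remove old tags. You would underestimate turnover, and might call a short-lived protein stable.

The activator can be broken down while GFP keeps fluorescing, and in this fungus the released GFP appears to stay nuclear. Your dark cytoplasm therefore wouldn't rescue the claim. With cycloheximide starting around 50 µM, freeze biomass at addition and at each imaging time, then extract cold with protease inhibitors. Run an anti-GFP Western with equal loads, preserving everything from the fusion to free GFP at 27 kDa. Process a stable fusion alongside to help reveal damage during extraction, and calculate the half-life from the decay of your full-length band.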